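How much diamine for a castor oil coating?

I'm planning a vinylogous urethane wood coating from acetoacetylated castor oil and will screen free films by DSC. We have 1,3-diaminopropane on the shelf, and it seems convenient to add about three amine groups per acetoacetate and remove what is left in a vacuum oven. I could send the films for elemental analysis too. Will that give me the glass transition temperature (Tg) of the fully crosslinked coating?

Don't count on it. In THF-cast networks of acetoacetylated branched polyglycerol, 1,3-diaminopropane (DAP) at 2.4 or more amine groups per acetoacetate lowers Tg even after stripping. Nitrogen remains near one per acetoacetate, so elemental analysis misses the problem. Castor oil is untested in this respect, and you should not assume the excess is harmless.

One possible cause is that DAP bound at one end closes into a ring instead of crosslinking. Another is that heating with excess DAP cleaves esters or leaves acetoacetates unlinked.

My starting choice would be 2,2′-(ethylenedioxy)bis(ethylamine), or EDO, which gives a Tg plateau in polyglycerol. There its Tg is roughly 50 to 70 °C below DAP's best, so a hard coating may still need DAP.

1. Determine your resin's acetoacetate content, and dissolve enough to supply 0.48 mmol in 9.6 mL of THF.
2. Add 1.2 amine groups per acetoacetate, which is 0.288 mmol of diamine. That means about 43 mg of EDO, or 24 µL of DAP in 288 µL of THF.
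3. If you want to retain the option of a feed of 3, make a second film with 0.72 mmol of the same diamine.
4. Cast in 5 cm Teflon dishes, evaporate overnight at room temperature, and cure under vacuum at 85 °C for 1 hour.
5. Strip the films identically under vacuum at 150 °C for 15–60 minutes.
6. Read Tg from the second DSC heating at 10 °C/min.
7. Compare infrared spectra. Enamine bands belong at 1649 and 1597 cm⁻¹, and the warning bands are at 1739 and 1238 cm⁻¹. Your oil's own esters absorb near those last two, so look for growth relative to the 1.2 film.

Reject the higher feed if it lowers Tg or increases those bands. Make your first coating with EDO at 1.2, and move to DAP at the same feed if it is too soft.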